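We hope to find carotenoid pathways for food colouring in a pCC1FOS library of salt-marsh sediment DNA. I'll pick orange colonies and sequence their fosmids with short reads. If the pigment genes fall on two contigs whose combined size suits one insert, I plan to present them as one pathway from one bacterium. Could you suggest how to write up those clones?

Establish the connection before writing them up. Cow rumen clones in pEPIFOS-5 can carry two inserts between two full backbones in one circle, while totalling a normal 30 kb or slightly more. That finding comes from a different system, but you cannot assume yours is safe.

Sequence split clones with long reads and assemble each circle with the vector included. Check whether reads connect the contigs directly or pass through a whole backbone. Present one linked cluster only for a vector-free join. Where backbones intervene, classify the inserts separately and subclone to find which gives the colour.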